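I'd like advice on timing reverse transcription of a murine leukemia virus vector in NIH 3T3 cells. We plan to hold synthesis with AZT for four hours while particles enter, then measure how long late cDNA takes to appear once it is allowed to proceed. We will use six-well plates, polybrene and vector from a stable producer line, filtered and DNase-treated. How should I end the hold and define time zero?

Most people would first worry about transfection plasmid contaminating the qPCR, but your stock involves no transient transfection. I am more concerned that your clock starts when a block is lifted. You control when an inhibitor leaves the dish, but the process inside the cells may resume later, or only in part, and any wait gets added to the duration you report.

Here, a slow recovery from AZT would make the polymerase look slower than it is. There is a precedent in HIV-1 vectors, whose cDNA synthesis in 293T cells remains depressed after a four-hour, 10 μM nevirapine pulse. Modelled particle decay doesn't account for the whole shortfall, and the cause is unresolved. That is only grounds for suspicion in your system, although AZT adds difficulties of its own: its phosphorylated forms are trapped in cells, and it terminates the chains that it enters.

So don't take drug removal as time zero without a pilot, and plan for a flat or shallow curve. Compare a single medium change with three warm washes, alongside untreated and continuously treated wells handled identically. Measure early and late cDNA at removal, every hour for about six hours, and at 24 hours, all relative to one untreated sample. Accept the release only if the pulsed wells promptly pull away from the continuously treated ones, about as steeply as the untreated wells first rise. Otherwise, drop the AZT, bind the vector in the cold, and time from warming, reporting that the interval includes entry.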